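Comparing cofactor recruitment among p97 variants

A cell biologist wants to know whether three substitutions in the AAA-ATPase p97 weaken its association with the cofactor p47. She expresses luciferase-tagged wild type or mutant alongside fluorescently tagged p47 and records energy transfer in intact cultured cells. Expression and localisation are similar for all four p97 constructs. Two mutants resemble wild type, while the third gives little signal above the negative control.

When AAA-ATPase variants are purified, the nucleotide in the buffers can create or conceal an apparent defect, and a brief ATP incubation may not undo it. Such comparisons call for preparing every protein, including wild type, both with and without ADP.

Here the measurements come from intact cells, so the proteins have never left the cellular nucleotide pool. The usual analysis applies. Subtract the donor-only background, compare variants at matched acceptor-to-donor ratios, and repeat with independent transfections. A reproducibly low signal supports reduced p47 association for the third mutant.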